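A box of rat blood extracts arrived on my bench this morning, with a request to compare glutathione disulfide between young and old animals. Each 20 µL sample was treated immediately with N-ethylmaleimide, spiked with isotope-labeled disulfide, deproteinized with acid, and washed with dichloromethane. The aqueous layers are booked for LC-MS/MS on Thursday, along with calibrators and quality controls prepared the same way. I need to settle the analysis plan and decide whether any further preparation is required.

The dichloromethane wash makes me pause, because it can be expensive in a reductase cycling assay. When extract supplies a large share of that reaction, the rate falls by about half, probably because dissolved solvent inhibits the enzyme. For that readout I would want three five-volume octanol washes instead.

These vials are going onto a column and into a mass spectrometer, though. The signal comes from ions of the disulfide itself, and there is no reductase anywhere in the measurement. I have no enzyme activity to rescue, so I have no reason to re-extract the samples or apply a twofold correction.

I'll keep the preparation as it stands. I'll integrate the analyte and labeled peaks, take their area ratio, and read concentrations from the processed calibrators before correcting for dilution. Young and old samples will be interleaved in the run, with blanks to reveal carryover and quality controls to reveal drift. Provided the peaks are clean and the controls pass, I can compare the age groups directly.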